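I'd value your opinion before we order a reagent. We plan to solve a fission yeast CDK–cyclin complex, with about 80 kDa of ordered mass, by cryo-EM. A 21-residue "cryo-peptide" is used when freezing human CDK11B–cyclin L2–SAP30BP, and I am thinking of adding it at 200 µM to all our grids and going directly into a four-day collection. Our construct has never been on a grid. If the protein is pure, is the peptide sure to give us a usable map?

Screen in 3D before committing the four days, with peptide-free grids alongside. No, the peptide is not sure to work. Without a remedy, the human complex can show extreme preferred orientation, and the missing views smear its map. Your yeast protein has a different surface, so it may neither share the problem nor respond to the additive. Even for the human complex, good maps may owe much to grid selection, particle numbers and processing.

Order the exact published peptide. Split one protein batch, add 200 µM to half on ice, and freeze at least two otherwise identical grids from each half in the same session. Take about 500 movies per grid in similar ice through 2D classification and 3D refinement. Compare angular distributions and directional Fourier shell correlation using equal numbers of particles, because attractive classes alone won't tell you.

If the plain grids cover Fourier space, leave the peptide out. If only the peptide grids do, collect on them and check unexplained density for bound peptide. Otherwise, turn to detergent, a support film, another construct or tilting, which are just as legitimate.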